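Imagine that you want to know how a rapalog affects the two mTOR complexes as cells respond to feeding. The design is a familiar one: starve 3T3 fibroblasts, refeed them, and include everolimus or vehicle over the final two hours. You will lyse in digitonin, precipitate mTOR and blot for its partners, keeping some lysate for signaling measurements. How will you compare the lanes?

Many of you will reason that everolimus targets mTORC1, so Rictor should stay level and make a handy internal standard. In this experiment, however, Rictor goes down along with Raptor. Divide one falling band by another and you understate the Raptor loss. Use Rictor for quality control and you may discard a perfectly good precipitation.

Anchor the comparison to the protein your antibody actually catches. In every lane, divide Raptor by precipitated mTOR, and do the same for Rictor. Then divide each drug ratio by the corresponding refed vehicle ratio. Should mTOR and its partners all decline in proportion, examine your capture and extraction.

Now, does less Rictor mean that mTORC2 has stopped signaling? It does not. Brief everolimus suppresses S6 phosphorylation and leaves AKT S473 phosphorylated. What you recover on beads and what the kinase does in cells are separate measurements. So blot your saved lysate for both phosphoproteins, base your signaling claims on those, and describe the lower Rictor ratio as reduced recoverable association.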